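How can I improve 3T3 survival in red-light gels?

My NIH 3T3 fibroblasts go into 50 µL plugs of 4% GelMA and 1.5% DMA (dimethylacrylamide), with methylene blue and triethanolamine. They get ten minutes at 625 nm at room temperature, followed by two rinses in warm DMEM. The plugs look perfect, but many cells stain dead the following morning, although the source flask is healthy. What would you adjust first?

Start with temperature. Your plugs solidify with perhaps most of their DMA still loose inside, and cells withstand it far better cold. Faster warm rinses would still heat them mid-exposure.

Run the cure at 4 °C, follow with two ten-minute soaks in 3 mL of equally cold DMEM per plug, and switch to fresh medium before warming. Always prechill for the same time and check the modulus, as some GelMA recipes stiffen. The evidence is modest, so track a bench-cured batch alongside for a week to confirm the gain.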